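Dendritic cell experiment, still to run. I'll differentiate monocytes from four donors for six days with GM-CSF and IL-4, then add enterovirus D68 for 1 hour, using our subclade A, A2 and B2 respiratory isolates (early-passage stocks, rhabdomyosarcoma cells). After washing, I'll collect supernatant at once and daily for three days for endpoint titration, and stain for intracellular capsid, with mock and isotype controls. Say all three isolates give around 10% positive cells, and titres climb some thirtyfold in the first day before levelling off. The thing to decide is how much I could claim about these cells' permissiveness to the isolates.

Following the virus from its source, the first question is whether growth in rhabdomyosarcoma cells has changed it. Passage can select altered receptor use, including heparan sulfate binding. To explain your result, though, adaptation would have had to confer dendritic cell tropism on all three isolates within a few passages, and to a similar degree. That is unlikely, and it would affect extrapolation to patients without changing what these stocks do. Comparing capsid sequences with the original specimens would address it.

After inoculation, virus is washed away, stays attached or enters cells. Your first supernatant misses the attached fraction, which could later detach and resemble growth. It would have to release about thirty times the baseline in still-infectious form, despite uncoating and thermal decay. Some release is plausible, but it is a poor explanation for that rise together with intracellular capsid in a tenth of the cells. Freezing and thawing a whole well at time zero would give you a baseline that includes it.

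New virus then stays in cells, decays or reaches the supernatant, and infected cells that die are lost from the staining count. Your titres therefore measure net extracellular accumulation, and 10% is a snapshot. These losses tend to understate infection. They also mean that the plateau could reflect exhaustion of susceptible cells, an interferon response or production balancing decay.

You could claim that monocyte-derived dendritic cells from these donors are susceptible and productively permissive to all three isolates, with a minority of cells detectably infected and most net virus production occurring in the first day. You could also say that no obvious difference emerged among these isolates. The data would not establish sustained spread, equivalence of whole subclades or infection of airway dendritic cells in patients.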